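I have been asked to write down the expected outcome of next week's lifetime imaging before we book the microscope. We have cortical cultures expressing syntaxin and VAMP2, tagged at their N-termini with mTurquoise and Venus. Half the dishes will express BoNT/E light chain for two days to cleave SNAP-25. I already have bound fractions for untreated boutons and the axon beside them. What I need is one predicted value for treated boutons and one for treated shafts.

A hasty prediction of zero everywhere would miss the boutons by about 15 points. Cleaving SNAP-25 nearly eliminates post-fusion cis complexes, so I expect shafts near background. But FRET only needs my two labelled proteins to be close, and they stay associated in boutons, probably as binary complexes promoted by the active zone. I will subtract each untreated shaft value from its bouton value, average the differences, and allow several points more for this pair. Treated boutons should remain hotspots. That mechanism is inferred and the estimate rough, so I will measure it here.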